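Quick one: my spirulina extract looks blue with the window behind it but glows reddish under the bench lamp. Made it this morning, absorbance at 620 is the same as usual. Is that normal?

Yes, that's normal. You're seeing the fluorescence of phycocyanin, the main blue pigment in spirulina. With the window behind the tube, you see transmitted light, which looks blue because the pigment absorbs orange and red. Under the lamp, especially from the side or against a dark background, you see the red light it emits at around 645 nm.

The glow is a good sign, since phycocyanin loses its fluorescence when it denatures. With your usual absorbance at 620 nm as well, you can go ahead and use it. Keep it at 4 °C and wrapped in foil between uses, as light and warmth fade it.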